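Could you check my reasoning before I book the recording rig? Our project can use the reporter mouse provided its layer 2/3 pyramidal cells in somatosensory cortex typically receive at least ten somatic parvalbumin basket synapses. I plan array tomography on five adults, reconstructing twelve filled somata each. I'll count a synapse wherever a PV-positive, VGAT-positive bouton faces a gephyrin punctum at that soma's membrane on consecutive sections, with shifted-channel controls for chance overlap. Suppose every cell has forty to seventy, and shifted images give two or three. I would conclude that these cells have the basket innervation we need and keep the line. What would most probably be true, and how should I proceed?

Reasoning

The decision rests on whether any plausible error could turn a true count below ten into an observed forty to seventy. Subtracting two or three chance overlaps leaves at least thirty-seven, so roughly three quarters of the remaining contacts would have to be false even on the poorest cell.

Anatomical plausibility comes first. A soma fifteen micrometres across has about seven hundred square micrometres of surface, so these counts imply one synapse per ten to eighteen square micrometres. That fits comfortably with boutons about a micrometre wide, and several dozen somatic inhibitory contacts is an ordinary figure for such cells.

Boutons that contact a neighbouring dendrite could be misassigned, and shifted images might underestimate this because shifting also disrupts real synapses nearby. However, ultrathin sections, a filled soma and gephyrin required at its membrane on consecutive sections should keep this to a minority. Counting one bouton twice because it has several puncta could inflate the total, but even halving the corrected minimum leaves about eighteen. Incomplete antibody labelling would mainly lose synapses, making the estimate conservative.

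Identity is the remaining question. Chandelier cells can express parvalbumin, but they target the axon initial segment. Parvalbumin-positive thalamic terminals are excitatory and should fail the VGAT and gephyrin criteria. Basket cells are therefore by far the likeliest source. Although the sixty cells come from only five animals, every cell clearing the threshold fourfold leaves little room for sampling to change the answer.

With those results, it is very likely that these cells typically receive well over ten somatic parvalbumin basket synapses. The reasoning holds, so keep the line and book the rig as planned.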